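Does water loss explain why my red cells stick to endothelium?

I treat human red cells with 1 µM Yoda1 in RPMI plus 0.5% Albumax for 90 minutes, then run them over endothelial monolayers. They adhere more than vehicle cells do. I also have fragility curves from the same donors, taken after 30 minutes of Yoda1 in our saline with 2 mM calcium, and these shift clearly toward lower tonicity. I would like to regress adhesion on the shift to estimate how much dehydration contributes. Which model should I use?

Best answer: Hold off on the regression, because the cells you perfused were probably not measurably dehydrated. At 1 µM, Yoda1 dries cells within half an hour in your saline, but takes roughly 6 hours to do so detectably in RPMI/Albumax. Your model would pair adhesion with water loss that happened under different conditions. Collect matched measurements first.

1. Incubate drug and vehicle suspensions from about four donors in RPMI/Albumax at 37 °C. Sample at 0.5, 1.5, 3, 6 and 24 hours, splitting each sample between adhesion and fragility. Expect the fragility curves to coincide for about the first 3 hours, which makes the last two samples essential.
2. Keep your 30-minute saline treatment as a positive control. A shift there shows that a flat result in medium is not due to inactive drug.
3. For fragility, add 10 µL of cells to 250 µL of each hypotonic saline, leave for 5 minutes, spin, and read the supernatant at 415 nm.
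4. Obtain the half-lysis tonicity, C50, from four-parameter sigmoid fits. Calculate ΔC50 as treated minus vehicle for each donor and time. Negative values indicate dehydration.
5. Verify late shifts with pellet water, (wet mass − dry mass)/dry mass, corrected for trapped medium.
6. Only then relate the change in adhesion to ΔC50 from the same sample, accounting for donor and time.

If adhesion rises at 90 minutes while hydration is unchanged, you have no grounds to credit dehydration for it. Calcium entry and shape changes occur within minutes, and carried-over Yoda1 could act on the endothelium. Even a late correlation would not establish cause.

The 6-hour figure has limited support, and smaller earlier losses remain possible. RPMI's low calcium is the likely but unconfirmed explanation. Add intermediate times once you have bracketed your own onset, and recheck it if you change the dose or calcium.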